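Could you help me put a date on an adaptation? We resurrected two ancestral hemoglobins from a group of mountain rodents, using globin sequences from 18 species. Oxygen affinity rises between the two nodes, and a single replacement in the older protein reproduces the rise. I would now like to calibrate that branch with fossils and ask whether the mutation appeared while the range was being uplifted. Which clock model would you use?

Before choosing a clock, check that the mutation belongs on that branch. With few species, separate later gains can be reconstructed as one ancient replacement, which would still raise affinity in your assay. You would then date the wrong event.

Add all available homologs, particularly early-diverging members of each lineage and close outgroups. Infer the tree and ancestors again, count the residue's origins, and subsample to check that its placement is stable. If one origin holds there, confirm the effect in the updated ancestor and date the branch. Otherwise, date each supported gain separately.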